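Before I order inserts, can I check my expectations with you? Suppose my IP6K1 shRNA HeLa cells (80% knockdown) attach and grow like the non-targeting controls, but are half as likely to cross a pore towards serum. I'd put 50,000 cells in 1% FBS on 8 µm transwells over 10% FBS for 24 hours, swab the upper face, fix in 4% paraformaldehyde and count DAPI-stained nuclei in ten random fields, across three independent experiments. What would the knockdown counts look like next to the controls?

Your count reflects how many cells attach, cross and then divide. Attachment and growth match between the lines, and both see the same fading serum gradient, so those factors should largely cancel in the ratio.

One thing that would not cancel is the controls running short of cells on the upper face, letting the knockdown catch up. If the knockdown crosses at half the rate and 20% of controls cross, the ratio is about 0.53. Even with half the controls through, it is only about 0.59. HeLa cells are moderate migrators, and I would expect a minority to cross in 24 hours, so this compression should be small.

Cells missed by the swab would not cancel either, because DAPI shows nuclei on both faces and a shared background pulls the ratio towards one. Ten leftover nuclei added to true counts of 100 and 50 would give 0.55. You would need leftovers comparable to the migrated count to obscure the difference badly, which is unlikely with careful swabbing and focusing on the underside.

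Expect the knockdown counts to be about half the controls, roughly 50 to 60%. If controls average 100 nuclei per field, the knockdown should average around 50 to 60, although absolute counts will vary between experiments. The 80% knockdown needs no further correction, since the halved crossing probability already describes those cells. The plan is sound, so go ahead and order the inserts.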